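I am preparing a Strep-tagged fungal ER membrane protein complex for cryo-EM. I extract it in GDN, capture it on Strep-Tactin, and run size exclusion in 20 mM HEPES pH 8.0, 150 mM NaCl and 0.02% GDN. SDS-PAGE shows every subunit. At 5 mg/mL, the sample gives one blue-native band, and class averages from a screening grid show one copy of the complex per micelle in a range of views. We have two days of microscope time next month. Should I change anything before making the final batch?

Keep your current buffers and make the final batch the same way.

A change would be warranted if the extracted complexes were sticking together in arrangements that they never adopt in the membrane. That usually appears as an extra, slower band on a native gel and as paired particles in class averages. Including 200 mM arginine from solubilization through affinity elution is then worth trying, because discarding the pairs later wastes protein. Your concentrated sample gives one band, and your images show that it consists of single copies. An additive has nothing to correct here.

1. Extract in the cold with the same membrane protein concentration, GDN concentration and incubation time as before. Scale up by increasing the volume, so that the ratio of detergent to protein stays constant.
2. Clarify the extract and bind it to a proportionally larger bed of Strep-Tactin. Wash and elute with your usual solutions.
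3. Run size exclusion in 20 mM HEPES pH 8.0, 150 mM NaCl and 0.02% GDN. Confirm that the peak appears at its previous position, and pool the central fractions.
4. Concentrate to 5 mg/mL in short spins, mixing gently between them. Spin out any precipitate before freezing.
5. Repeat SDS-PAGE and blue-native PAGE on this material as routine checks that the new batch matches the old one.
6. Freeze several grids from fresh protein, using the grid type and blotting conditions that have already worked.
7. Screen for thin ice, well separated particles and varied orientations, then collect from the best grid.

Process the data with ordinary two-dimensional classification, initial model generation and three-dimensional refinement. Any spare time before the session is best spent preparing and screening backup grids.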